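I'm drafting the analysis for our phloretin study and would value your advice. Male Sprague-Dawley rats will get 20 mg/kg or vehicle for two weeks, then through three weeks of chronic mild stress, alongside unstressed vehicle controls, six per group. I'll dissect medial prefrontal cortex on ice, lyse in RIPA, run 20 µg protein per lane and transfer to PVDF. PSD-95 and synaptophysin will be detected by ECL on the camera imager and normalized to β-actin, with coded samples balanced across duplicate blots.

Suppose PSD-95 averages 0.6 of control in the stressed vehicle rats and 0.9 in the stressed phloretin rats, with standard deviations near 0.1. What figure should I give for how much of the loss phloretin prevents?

The 20 µg load catches my eye, because β-actin can be past its linear range at that amount, and an abundant synaptic protein like PSD-95 could flatten a little too. Would that move your figure? If actin plateaus, you are dividing by nearly a constant and relying on equal protein loading. That leaves some loading noise uncorrected, but with coded samples balanced across blots it favours no group.

As for PSD-95, a fall to 0.6 means the signal is clearly responding to abundance. You are also taking a ratio of two differences, so any uniform compression cancels, and only curvature matters. As a rough test, suppose signal rose only with the square root of abundance, which is substantial flattening. The true levels would be 0.36 and 0.81, and the fraction prevented would be 70%, against 75% from the measured values. That shift is small beside the uncertainty from six rats per group, so I would use your numbers as they stand.

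Stress removes 0.4 of the control signal and phloretin preserves 0.3 of that, giving (0.9 − 0.6)/(1.0 − 0.6) = 0.75. With standard deviations near 0.1 in all three groups, the 95% interval runs roughly from half to complete prevention. Calculate it with Fieller's method, using one averaged value per rat.

I would write that phloretin prevented about 75% of the stress-induced loss of PSD-95, and give the group means and interval alongside.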